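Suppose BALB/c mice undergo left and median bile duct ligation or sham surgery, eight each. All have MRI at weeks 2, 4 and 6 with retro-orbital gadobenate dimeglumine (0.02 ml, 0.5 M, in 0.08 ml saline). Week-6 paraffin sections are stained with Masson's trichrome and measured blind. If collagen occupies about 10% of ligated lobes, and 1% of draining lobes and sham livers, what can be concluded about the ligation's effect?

The contrast agent deserves a look, because its routine use assumes human handling, with predominantly renal elimination and only a few percent entering bile. Rodents send considerably more gadobenate into bile, so obstructed lobes could retain it, and shams would not fully control for that. Your dose is 10 µmol, or roughly 0.4 mmol/kg in a 25 g mouse.

However, these mice still have working kidneys and draining lobes, and cholestasis tends to reduce hepatocyte uptake of the agent. There are only three doses, the last probably too close to collection to add collagen. Trace retention is plausible, but to change your conclusion it would have to cause most of a tenfold difference, when obstruction alone readily produces fibrosis of this order. The normal draining lobes also argue against general toxicity. You would need a ligated group without contrast only to quantify a small added contribution.

Trichrome area fraction, in turn, assumes comparable tissue in the denominator. Ligated lobes shrink, which concentrates existing collagen. Yet shrinkage alone would require about 90% tissue loss to turn 1% into 10%. It probably inflates the ratio somewhat, and lobe weights with hydroxyproline would show how much.

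You can conclude that ligation produces substantial fibrosis confined to the obstructed lobes at six weeks, with no increase detectable by trichrome in the draining lobes. Report it as a roughly tenfold increase in collagen area fraction, which need not mean ten times as much collagen per lobe.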